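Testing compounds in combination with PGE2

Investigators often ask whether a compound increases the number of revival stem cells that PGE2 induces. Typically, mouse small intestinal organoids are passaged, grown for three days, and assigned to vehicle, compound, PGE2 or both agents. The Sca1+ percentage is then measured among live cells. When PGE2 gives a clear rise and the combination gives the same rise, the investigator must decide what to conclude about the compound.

The three-day wait places treatment at the end of the culture's spontaneous YAP activity, which lasts roughly 72 hours. A compound that merely sustains YAP may by then have nothing to sustain. PGE2 still induces Sca1, so the control passes even when the negative is false. Before changing doses, repeat with compound on Day 1, PGE2 on Day 2 and harvest on Day 3, keeping all four groups the same age. This dependence has been demonstrated for only one compound, so check others by comparing both starting days with equal exposures.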